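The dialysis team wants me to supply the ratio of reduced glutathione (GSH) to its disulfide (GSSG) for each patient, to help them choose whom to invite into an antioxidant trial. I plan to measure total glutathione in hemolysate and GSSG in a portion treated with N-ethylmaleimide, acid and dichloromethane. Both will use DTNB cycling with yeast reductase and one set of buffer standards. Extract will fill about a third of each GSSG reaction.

Only my denominator gets extracted, so the ratio could come out doubled and eligible patients could be missed. Dichloromethane costs about half the cycling rate with neutralized standards, and I can't assume blood escapes. Chloroform and ethyl acetate are worse, whereas octanol costs almost nothing. Inhibition by dissolved solvent is plausible but unconfirmed.

For GSSG, I'll precipitate with trichloroacetic acid, wash three times with five volumes of octanol, and neutralize, giving it its own identically treated standards. Then I'll calculate (total − 2 × GSSG)/GSSG, with total in GSH equivalents.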